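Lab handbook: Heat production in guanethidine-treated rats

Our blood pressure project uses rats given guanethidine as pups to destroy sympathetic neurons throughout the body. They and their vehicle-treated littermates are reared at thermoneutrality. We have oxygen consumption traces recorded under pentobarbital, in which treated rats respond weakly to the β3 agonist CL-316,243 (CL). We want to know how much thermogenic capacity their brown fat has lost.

Such traces arise when CL stimulates adipocytes directly and the heart and lungs deliver the extra oxygen. Pentobarbital depresses delivery, and sympathectomized animals probably cannot compensate, so healthy fat can look defective. Evidence is limited and comes from mice, so pilot these mouse settings in rats.

1. Repeat the measurement awake, removing the suspected bias. Weigh each rat and acclimate it alone for 90 minutes at 33 °C to minimize cold-driven thermogenesis.
2. Inject saline to gauge handling effects, then allow a fixed settling interval.
3. Give CL, 1 mg/kg subcutaneously. Subtract settled baseline energy expenditure (EE) from the mean over roughly 40–180 minutes, avoiding injection spikes.
4. Fit `induced EE ~ treatment * sex + body mass`, comparing within sexes. Check activity, since movement also costs energy.
5. Bypass the circulation by measuring oxygen consumption in collagenase-digested brown fat at baseline, then after successive CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM).
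6. Measure depot mass, UCP1, and respiratory chain proteins, because responsiveness alone is not capacity. Normal tissue results point to a cause elsewhere.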